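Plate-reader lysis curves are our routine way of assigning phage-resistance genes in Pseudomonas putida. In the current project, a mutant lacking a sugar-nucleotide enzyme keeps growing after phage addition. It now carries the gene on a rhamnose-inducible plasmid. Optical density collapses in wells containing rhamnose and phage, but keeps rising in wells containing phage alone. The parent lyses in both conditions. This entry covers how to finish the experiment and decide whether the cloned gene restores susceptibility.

1. Add the empty-vector mutant with rhamnose and phage. The sugar itself might restore susceptibility, and comparing induced with uninduced wells cannot separate that from gene expression. Keep these wells even if pathway maps show no bypass or polysaccharide assays show no recovery, since a little receptor may suffice.
2. Run the parent, empty-vector mutant and complemented mutant together, with and without rhamnose, at matched starting density and phage dose. Give each a phage-free partner, because sugar can also alter growth.
3. Read the empty-vector mutant in rhamnose first. If it keeps growing while the complemented strain lyses, credit the gene. If it lyses partly, credit only the additional effect.
4. If both lyse equally, repeat with the native promoter or a non-sugar inducer, because the test says nothing about complementation.
5. Repeat for each phage, since phages sharing a receptor can respond differently.

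Evidence for rescue by an inducer is narrow and comes from plate assays. These wells tell you whether it happens with rhamnose in your strain.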